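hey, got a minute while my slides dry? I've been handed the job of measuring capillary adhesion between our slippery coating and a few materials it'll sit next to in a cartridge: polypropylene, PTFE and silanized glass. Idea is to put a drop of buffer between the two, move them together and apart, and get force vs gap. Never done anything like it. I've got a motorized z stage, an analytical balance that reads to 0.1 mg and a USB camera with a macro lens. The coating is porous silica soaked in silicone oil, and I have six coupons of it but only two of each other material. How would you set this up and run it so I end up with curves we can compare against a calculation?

Sure. I'd put the coating on the balance and lower the other material from the stage, mounted independently of the balance. Each milligram is 9.81 µN, so you have about 1 µN resolution for forces of tens to hundreds of µN. Attraction reads as lost weight. Get the plates parallel, view side-on with a diffuse LED backlight, and enclose everything with wet tissue off the pan.

Start with 5 µL of buffer and tare with the drop in place. After contact, cycle between roughly 1.5 and 0.5 mm in 25 to 50 µm steps, letting the reading settle each time. Do three cycles, then pull to rupture. Take the gap, and the angle and contact radius at both ends, from calibrated images, and run without a drop first to catch static from the plastics.

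The main trap is that silicone oil spreads over the drop and can contaminate the opposite surface, which matters with only two of each. On silanized glass it can form a ridge that pins the contact line and widens the angle range. The plastics may behave differently. Practise on spare slides, and measure advancing and receding buffer angles on every clean material before opening the oil. Keep one of each clean as a reference, and use the other for at least three runs on well-separated spots with fresh drops. Give each material two coating coupons, all drained alike. Afterwards, remeasure the angles on the used spots, where a wider range points to that pinning. Those may represent your cartridge better, and they tell you whether first and later cycles need different inputs.

For the calculation, solve the Young-Laplace equation at your measured volume, using the angles or radii measured at each gap. Expect the coating end to do most of the sliding, while the glass end may sweep past its clean angles without levelling off. Include both the surface tension and pressure terms in the force. Cloaking lowers the tension to around 60 mN/m, or less with surfactant, so measure it on an oil-coated pendant drop or fit it from one run and predict the rest.

Check the volume from the images and replace the drop once it has lost 5%. If drops skate away, relevel first, then use the coating as the upper plate. Do that for all the materials, since it can widen the force loop, probably by helping oil drain across.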